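Around the liver's central veins, certain mutant mice retain a thin ring of cells that stain for the enzyme activating carbon tetrachloride. You would expect a dose to kill that ring. Yet no injury may be detectable, possibly because too little chemical is activated. Seeing the machinery leads us to overestimate what it accomplishes.

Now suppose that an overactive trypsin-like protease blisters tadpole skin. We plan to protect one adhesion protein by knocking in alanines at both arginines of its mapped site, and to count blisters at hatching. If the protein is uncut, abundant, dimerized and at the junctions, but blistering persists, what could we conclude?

Very little. Our bright junctions are that ring of liver cells, and whether they hold is still unmeasured. We might rule out cleavage when our own edit was making the blisters. One mouse adhesion protein with this double change looks equally normal, yet the animals resemble nulls. Nobody is sure why, and in frogs it remains a possibility to test.

So rebuild the allele with glutamine at P1, the arginine just before the cut, and spare its neighbor unless substantial cleavage persists in tissue. Without the overactive protease, compare homozygotes with wild type and with both protease and substrate knockouts, measuring survival, histology and dye entry. Interpret the rescue only if they differ from the substrate knockout, and at an age when their own skin is sound.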